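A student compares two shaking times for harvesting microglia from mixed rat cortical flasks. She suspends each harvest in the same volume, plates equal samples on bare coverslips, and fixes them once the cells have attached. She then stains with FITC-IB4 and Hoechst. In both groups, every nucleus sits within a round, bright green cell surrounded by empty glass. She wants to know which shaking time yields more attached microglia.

**1. What is the usual way to count these cells, and when is it flawed?**

The usual way is to threshold the lectin image and count bright particles. It can fail in intact mixed cultures, where ramified microglia may stain little more than the astrocyte layer around them. The count then reflects mainly round, activated cells, and untreated cultures tend to lose the most. In that setting, totals should come from Iba1 or CD11b. The evidence is qualitative, and double staining an untreated coverslip shows whether a given culture is affected.

**2. Does that flaw affect her coverslips?**

It does not. Although the cells came from mixed flasks, they now lie on bare glass, and every nucleus belongs to a round, brightly labeled cell. Hoechst shows nuclei regardless of lectin binding, so any overlooked cell would appear as a nucleus without a bright body. There are none, and she can proceed with the ordinary particle count.

**3. How should she obtain and compare the yields?**

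She should code the coverslips and image at least ten randomly positioned fields on each, keeping the acquisition settings identical. Next, she should count several images by hand and adjust the intensity cutoff and particle size range until the software agrees, using the nuclei to resolve touching cells. Those settings then apply to every image.

For each coverslip, she divides the cells counted by the area imaged and multiplies by the plating area. Multiplying that number by the harvest volume divided by the volume plated gives the yield of cells able to attach from the whole flask. She then decodes the samples and compares the two shaking times across independent culture preparations. A consistently higher count can be read as a higher yield.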